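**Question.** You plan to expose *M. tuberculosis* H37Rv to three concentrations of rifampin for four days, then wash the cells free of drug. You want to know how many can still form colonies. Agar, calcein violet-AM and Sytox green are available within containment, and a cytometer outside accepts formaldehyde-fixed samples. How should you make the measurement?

**Model answer.** Drug carried onto the agar is the obvious worry, but the washing deals with it.

Most people would dismiss fixed samples and plate living cells. Dismissing processed material is a mistake when some durable trace remains and that trace answers the question. Thus enough of a fragile ubiquitin linkage can withstand boiling and digestion for mass spectrometry to find its position on a protein. These dyes also endure: exponential H37Rv, stained before fixation and gated around its live cluster, reads about 90–95% calcein-only.

This question, however, concerns colony formation. Most rifampin-treated cells can stay calcein-positive while colony counts fall by several logs, so even perfectly preserved staining could not answer it. Plate serial dilutions of washed, unfixed cells within containment, alongside untreated controls, and count the colonies as usual.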